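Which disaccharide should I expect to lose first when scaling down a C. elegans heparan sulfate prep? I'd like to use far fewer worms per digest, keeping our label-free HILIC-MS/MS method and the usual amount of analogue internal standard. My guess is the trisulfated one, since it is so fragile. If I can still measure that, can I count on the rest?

No. In pure standards spiked with an analogue, ΔUA,2S-GlcNAc,6S can become unmeasurable first, probably owing to background from the spike. The gap's size isn't established, and your worm assay may differ.

Before running concentrated standards, inject solvent, your working spike alone, and 0.025 pmol of each disaccharide with and without spike. Check every channel. If only the spiked blank shows analyte signal, try less spike or another lot. If both blanks do, look for carry-over or contamination. If they're clean and the spiked mixture is measurable throughout, keep your method and scale down.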